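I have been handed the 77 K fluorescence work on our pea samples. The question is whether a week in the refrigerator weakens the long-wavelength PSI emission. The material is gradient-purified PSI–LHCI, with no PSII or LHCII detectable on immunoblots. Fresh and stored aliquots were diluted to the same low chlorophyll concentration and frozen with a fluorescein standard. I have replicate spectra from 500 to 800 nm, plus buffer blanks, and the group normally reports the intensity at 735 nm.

A hasty subtraction of a PSII share, borrowed from leaf work, would remove real PSI signal and make every intensity too low.

That correction belongs to frozen leaves, where both photosystems emit. There, PSII's smooth tail runs underneath the PSI band and continues past it. I would then look for the lowest Fv/Fm, usually near 750 nm, and fit the Fv/Fm and Fm spectra to estimate what contamination remained.

These tubes hold purified PSI–LHCI, though, and the blots show no PSII. Nothing is there to supply that tail or PSII's variable fluorescence, so there is no trough to find. Moving off the peak would only cost me photons.

I will stay at 735 nm. For each spectrum, I will subtract the buffer blank and divide the intensity there by the fluorescein peak, which allows for differences in positioning and collection. Then I will report the ratio of stored to fresh, with its uncertainty across replicates. I will also overlay the full spectra as usual, since storage could shift the band or release pigments that emit near 680 nm.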